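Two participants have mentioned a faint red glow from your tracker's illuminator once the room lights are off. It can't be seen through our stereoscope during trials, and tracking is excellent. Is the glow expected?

Yes, a faint red glow is expected. Eye tracker illuminators use near-infrared LEDs, commonly around 850 nm, and the eye's sensitivity tails off gradually at long wavelengths, so the LEDs can look dull red in a dark room. Whether someone notices depends on where they look and how well their eyes have adapted. It doesn't indicate a fault or excessive output.

Since the glow can't be seen through the stereoscope, it won't act as a fixation cue or compete with your stimuli. With tracking this good, I would leave the illuminator's power and position as they are, and avoid putting tape or filters over it, which could weaken the pupil image.

It helps to add a line to your briefing, such as "You may notice a dim red light from the eye tracker, which is normal and can be ignored." If a future experiment leaves it in view, dim, constant room lighting will make it less noticeable. For now, carry on as you are.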